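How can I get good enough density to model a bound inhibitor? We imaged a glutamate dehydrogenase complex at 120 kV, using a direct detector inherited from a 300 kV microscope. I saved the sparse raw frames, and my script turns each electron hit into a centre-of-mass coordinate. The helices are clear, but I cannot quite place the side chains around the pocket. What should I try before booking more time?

Recount your frames first. At 120 kV, many hits on such a sensor cover several pixels, and faint outlying charge, probably from backscattering, drags their centre of mass away from the entry point. Even the brightest pixel locates these large hits better. Keeping their whole footprint works better still.

Gain-correct, threshold and group touching pixels. For hits of one to four pixels, keep the sub-pixel centroid. For hits of N ≥ 5 pixels, add 1/N to every pixel. Each electron still counts once, but poorly located ones contribute less high-frequency noise.

That cutoff rests on one detector model. Check yours by reconstructing each hit size with equal counts and identical particles and alignments, looking for a sharp fall in half-map Fourier shell correlation (FSC).

Compare old and new counting at fixed alignments using SNR = 2FSC/(1 − FSC). Then rerun everything from motion correction, because improved alignment can supply much of the benefit. Expect a few tenths of an ångström at best, which may help a borderline pocket.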